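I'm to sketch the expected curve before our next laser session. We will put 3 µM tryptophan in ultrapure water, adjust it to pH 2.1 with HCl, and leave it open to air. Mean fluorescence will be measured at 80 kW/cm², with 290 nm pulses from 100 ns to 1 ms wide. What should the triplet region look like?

I'd draw a simple downward step, except that this pH leaves two differently emitting forms in equilibrium. If illumination favours one, the populations drift, and a drift as slow as the step I want will reshape it.

The direction has to come from what is known of tryptophan. In unbuffered acid it dips within 300 ns, then brightens over 0.5–10 µs, probably because excitation promotes deprotonation to the brighter zwitterion. My sketch should therefore show a hump covering the triplet's 1–3 µs decay, easily misread as little or no triplet.

To see the step, I need about 40 mM HEPES, which works even in acid, apparently by quickening proton exchange. I'll use 0.477 g per 50 mL, titrating before final dilution, and check across 0–40 mM at 80 kW/cm² that the hump disappears and the shape becomes constant.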